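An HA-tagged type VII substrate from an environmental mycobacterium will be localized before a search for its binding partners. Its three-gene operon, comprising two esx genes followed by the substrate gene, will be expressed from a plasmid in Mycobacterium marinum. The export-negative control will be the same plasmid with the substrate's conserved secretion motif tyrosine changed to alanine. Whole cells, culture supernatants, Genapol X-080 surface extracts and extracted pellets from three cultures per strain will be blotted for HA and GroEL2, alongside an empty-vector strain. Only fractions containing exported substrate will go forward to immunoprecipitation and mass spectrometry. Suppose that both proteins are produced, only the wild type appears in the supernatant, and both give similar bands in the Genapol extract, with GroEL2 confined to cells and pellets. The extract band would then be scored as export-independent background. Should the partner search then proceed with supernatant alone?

GroEL2 stays in the cells and pellets, so substantial lysis is an unlikely source of HA signal in either the supernatant or the Genapol extract. The empty-vector strain will expose antibody cross-reaction, and both proteins are produced, so the mutant's absence from the supernatant is not a simple failure of expression. I am comfortable that release into the medium depends on the tyrosine.

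Does crossing the inner membrane depend on it too? Calling the extract band background requires that it does. The tyrosine is essential for export of familiar type VII substrates, but this protein comes from another species and is expressed alongside two Esx proteins. Type VII substrates often travel as folded complexes, and an Esx partner may supply an intact secretion signal of its own. The mutant could therefore reach the envelope with its partners and fail only at a later release step. Nothing here independently shows that it stays inside.

In that case I would expect similar Genapol bands, no GroEL2 in the extracts and only wild type in the medium, which is exactly the supposed pattern. There is a real alternative, since an overproduced protein that associates with membranes might enter detergent without being exported, and soluble GroEL2 would not reveal that. These blots cannot tell me which has happened.

The difference matters for the search. If the surface pool is real, it may be where the protein meets its envelope anchors or functional partners. Using supernatant alone would lose them while still producing a plausible list of secreted proteins, with nothing to warn me of the omission.

I would not proceed with supernatant alone on this evidence. I would keep the Genapol extract as unresolved and test both strains for protease accessibility of the tagged protein on intact cells, with a lysed sample to show that it can be digested. Protection would be ambiguous beneath a mycobacterial capsule, but digestion while GroEL2 remains intact would send the extract forward to immunoprecipitation alongside the supernatant.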